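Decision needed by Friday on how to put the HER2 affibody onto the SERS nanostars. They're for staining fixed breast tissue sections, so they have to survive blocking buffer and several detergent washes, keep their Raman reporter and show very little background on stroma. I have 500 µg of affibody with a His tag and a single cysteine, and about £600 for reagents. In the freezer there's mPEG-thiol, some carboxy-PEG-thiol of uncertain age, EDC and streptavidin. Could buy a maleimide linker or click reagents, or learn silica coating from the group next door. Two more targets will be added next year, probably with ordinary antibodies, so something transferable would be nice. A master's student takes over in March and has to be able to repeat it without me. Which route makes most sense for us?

I'd use a thiol-PEG-azide coating and copper-free click. It orients the affibody through its cysteine, gives your student a storable particle stock, and transfers to antibodies using DBCO-NHS. Buy thiol-PEG-azide (about 5 kDa), DBCO-maleimide, TCEP and desalting columns suitable for a 7 kDa protein, plus 3 kDa mPEG-thiol if yours is longer than that. That should roughly fit £600, but get quotes before Friday.

1. Add a strongly binding reporter, ideally an aromatic thiol, then roughly 1:4 azide-PEG to mPEG-thiol. Leave overnight and wash gently. The mPEG should be clearly shorter than the azide-PEG, since a dense brush of equal length can bury end groups and slow protein coupling, though this may matter less with so much azide.
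2. Reduce 100 µg of affibody with 1 mM TCEP and desalt. React with five to ten equivalents of DBCO-maleimide at pH 7 for two hours, then remove the excess thoroughly, since it competes for azides.
3. Mix about 1,000 affibodies per star overnight, then wash with 0.05% Tween 20. Keep sodium azide out, because it consumes DBCO.
4. Check extinction and Raman intensity after your full blocking and washing sequence, then stain HER2-positive and negative sections alongside untargeted stars.

Maleimide-PEG would be simpler for the affibody alone, but it hydrolyses and needs preparing fresh. I'd skip EDC with the old carboxy-PEG, which adds variability and random orientation. Silica is worth learning only if the reporter washes out. Have the student make one complete batch from your written protocol before you hand over.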